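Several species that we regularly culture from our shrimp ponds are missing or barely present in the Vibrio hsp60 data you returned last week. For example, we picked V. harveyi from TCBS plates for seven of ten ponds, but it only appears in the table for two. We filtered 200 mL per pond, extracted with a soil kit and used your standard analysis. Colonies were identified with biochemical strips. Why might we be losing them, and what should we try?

Most likely, some colonies are misnamed, because biochemical strips readily confuse V. harveyi with V. campbellii, V. owensii and other relatives. Our analysis could also be assigning its reads to a relative or leaving them unclassified. Alternatively, the species may be rare, since plating can recover organisms below sequencing's detection limit.

Sanger sequence hsp60 and a second gene, such as topA, from one or two isolates per pond, and search for their hsp60 sequences in the unfiltered reads. A different identity implicates the strips, while matching reads under the wrong label mean our references need updating.

If confirmed species have no reads, test isolate DNA with our primers. Poor amplification calls for adjusted primers. Otherwise, run species-specific qPCR on your existing extracts, neat and diluted tenfold, to distinguish scarcity from inhibition.

If reads are merely low, sequence your isolates mixed at equal cell counts, since hsp60 can underrepresent some vibrios severalfold while favoring V. cholerae and V. vulnificus. That alone is unlikely to erase V. harveyi.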